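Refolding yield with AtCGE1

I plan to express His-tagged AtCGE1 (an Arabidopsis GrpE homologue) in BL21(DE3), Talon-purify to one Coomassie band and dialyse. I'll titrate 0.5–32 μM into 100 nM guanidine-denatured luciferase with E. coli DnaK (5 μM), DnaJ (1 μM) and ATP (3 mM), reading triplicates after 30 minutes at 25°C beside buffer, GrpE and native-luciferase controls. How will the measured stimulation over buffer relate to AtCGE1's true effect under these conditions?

The measured stimulation should match AtCGE1's true effect on the E. coli DnaK system under these conditions, within replicate error.

Since the protein is made in E. coli, one might wonder whether host chaperones carried through the purification contribute. DnaK is the likeliest passenger, but 32 μM AtCGE1 is roughly 1 mg/mL, so an unnoticed 1% contaminant would add only about 0.15 μM DnaK to the 5 μM already present. Traces of DnaJ would likewise add little to 1 μM. Host GrpE would matter more, because the buffer control lacks it. However, it is scarce relative to the overexpressed protein, has no particular affinity for Talon, and is unlikely to ride along on DnaK, where it competes with AtCGE1 for the same site.

You can therefore read stimulation as AtCGE1 activity, expressing yield against native luciferase and comparing it with the GrpE control. The curve may peak and then fall at high concentrations. That would also be a real effect, since excessive nucleotide exchange releases luciferase from DnaK prematurely.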